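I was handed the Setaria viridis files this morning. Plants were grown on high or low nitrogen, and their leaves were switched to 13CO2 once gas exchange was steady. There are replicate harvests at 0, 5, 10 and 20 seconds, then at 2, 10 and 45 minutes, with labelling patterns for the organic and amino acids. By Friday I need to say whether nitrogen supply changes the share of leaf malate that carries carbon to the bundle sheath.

The 45-minute labelled fraction only gives me a ceiling, since it can include slowly labelled malate unrelated to photosynthesis. I need a clock for the fast pool. Aspartate should serve, as it shares malate's precursor and is nearly all active.

For each treatment, I'll regress percent unlabelled malate on percent unlabelled aspartate across individual 0–20 s samples. The active percentage is 100 minus the intercept, assuming both active pools label at similar rates. Evidence on how far late values overshoot is mixed, so I'll compare both estimates at each nitrogen level.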